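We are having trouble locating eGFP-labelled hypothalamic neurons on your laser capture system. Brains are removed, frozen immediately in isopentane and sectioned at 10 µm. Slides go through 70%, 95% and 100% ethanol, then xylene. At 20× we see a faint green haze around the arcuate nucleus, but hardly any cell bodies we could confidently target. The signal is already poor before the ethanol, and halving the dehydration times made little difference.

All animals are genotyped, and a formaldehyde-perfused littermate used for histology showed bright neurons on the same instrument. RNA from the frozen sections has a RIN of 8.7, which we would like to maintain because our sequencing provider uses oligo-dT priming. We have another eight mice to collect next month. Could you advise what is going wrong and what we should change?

The likeliest problem is freezing without cryoprotection. Freezing ruptures membranes, so soluble eGFP probably leaks out as sections thaw onto the slide. That would explain the haze before ethanol and the bright perfused littermate. Shortening dehydration cannot undo leakage.

Sucrose without fixative can keep bright cells identifiable with a RIN above 8. Dimmer reporters may not show, so pilot one or two spare animals before collecting all eight:

- Perfuse with 20 ml RNase-free PBS, then 20 ml of 20% sucrose in PBS.
- Immerse overnight in RNase-free 30% sucrose in PBS at 4 °C, freeze in −40 °C isopentane and store at −80 °C.
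- Cut at 8 µm and −25 °C. Keep slides at −80 °C for at most two days.
- Go straight into your ethanol and xylene series, vacuum dry for at least an hour and capture within three hours at low humidity.
- Confirm that neurons are visible when dry, and measure RIN from the leftover tissue.

Only if that fails, perfuse with 1 to 2% formaldehyde for about five minutes before the sucrose, try brief 100% ethanol and air drying, and extract with an FFPE RNA kit, including proteinase K and heating. Fixation costs RNA integrity and yield, so measure RIN, DV200 and yield from captured material. Ask your provider about random-primed libraries with ribosomal depletion, which tolerate fragmentation better.

If sucrose fails and oligo-dT is essential, dissociate fresh hypothalamus and sort or hand-pick fluorescent neurons, accepting the loss of position. Alternatively, keep your current preparation and capture the arcuate by anatomy, if a mixed cell population answers your question.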